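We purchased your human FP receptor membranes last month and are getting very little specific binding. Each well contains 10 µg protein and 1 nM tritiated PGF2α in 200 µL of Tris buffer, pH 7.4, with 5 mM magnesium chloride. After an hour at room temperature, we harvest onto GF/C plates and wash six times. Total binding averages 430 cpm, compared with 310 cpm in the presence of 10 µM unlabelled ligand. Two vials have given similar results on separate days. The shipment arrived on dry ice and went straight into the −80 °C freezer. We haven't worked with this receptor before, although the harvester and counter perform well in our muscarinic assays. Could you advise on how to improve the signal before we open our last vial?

I'd first cut the washing to three rapid, ice-cold washes, since six may be stripping bound PGF2α, especially if the buffer is at room temperature. Common muscarinic radioligands dissociate slowly and tolerate much more. Your background is modest, so the priority is raising the 120 cpm of specific binding.

The next possibility is that too little binds in the first place. A concentration of 1 nM may be below the Kd, and this agonist mainly labels the G protein-coupled fraction of receptors. If you chose 1 nM from intact-cell data, check it against a membrane Kd, since some prostanoid receptors lose affinity when cells are broken, though this varies between labs and may not apply to FP. Try 3 to 5 nM with 20 to 30 µg protein for 90 minutes. Prostanoid binding is often better in mildly acidic buffer, so also try 10 mM MES, pH 6.0, with 10 mM MgCl2 and 1 mM EDTA, avoiding added NaCl and GTP.

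Degraded radioligand is the third candidate. Before thawing anything, check its age and purity, and count an aliquot of a fresh working dilution to confirm the concentration. Correct counts do not prove it is intact, so replace doubtful stock or check it by radio-TLC. Also compare your conditions with the lot's certificate of analysis and calculate the expected signal. For illustration, 1 pmol/mg at 25% occupancy would give about 330 specific cpm from 10 µg, assuming 150 Ci/mmol and 40% counting efficiency.

Then use part of the last vial to compare both buffers with three and six washes, at the higher protein and tracer concentrations. Duplicate total and nonspecific wells make 16 wells, or 320 µg at 20 µg each. Resuspend the membranes thoroughly, snap-freeze the remainder in aliquots, and dry the filters fully before adding scintillant.

If binding remains far below the predicted level with sound tracer, please send us the lot number, raw counts and tracer details so we can investigate the membranes and discuss replacement.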